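Dear colleague,

Three days after a gene editor is delivered with polyethylenimine, a dish of human cells can hold a larger share of edited cells than it will a week later. The edits are permanent. Those cells probably swallowed the most toxic reagent, and their neighbours outgrow them. Any culture left to multiply comes to represent its least troubled members. Keep that in mind as we turn to your proposal.

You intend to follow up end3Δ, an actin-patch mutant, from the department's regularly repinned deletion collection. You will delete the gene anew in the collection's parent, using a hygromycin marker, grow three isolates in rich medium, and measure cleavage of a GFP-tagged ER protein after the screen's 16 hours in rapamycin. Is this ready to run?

Your timing is borrowed from a stock that has spent many generations with a costly defect, during which any better-growing variant could take over. Repinning does what passaging does in the dish, with probable suppressor mutants as the untroubled neighbours. Unlike those neighbours, they still carry the alteration, so the screened defect can persist while the sickness fades. You would be counting on health that your new isolates lack.

Please revise it. Fresh end3Δ cells suffer too much death over 16 hours in rapamycin for cleavage to be interpretable, even in that parent. See whether the collection strain has lost the temperature sensitivity of your isolates. Then deplete degron-tagged End3 and Pan1 with 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Since ER degradation is slow, score Atg11 puncta that overlap Atg40 at zero and three hours, alongside vehicle controls and auxin-treated cells without degrons.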